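When we give unlike candidates the same test conditions, we partly measure how well those conditions happen to suit each one. Take sensors built on aptamers, short DNA strands that refold on catching a molecule. A strand can give a signal when cool, none when warmer, and a reversed signal when warmer still, although binding persists. Probably its starting shape changes. A screen at one temperature can thus reject a working strand.

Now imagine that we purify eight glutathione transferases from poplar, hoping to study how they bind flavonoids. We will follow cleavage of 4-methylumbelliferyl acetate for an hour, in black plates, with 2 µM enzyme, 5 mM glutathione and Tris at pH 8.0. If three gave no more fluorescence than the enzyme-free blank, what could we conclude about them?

Our enzymes stand where the strands stood, and the glutathione concentration where the temperature stood. We could say that three show no detectable activity in that mixture. Calling them unusable might cost us good proteins.

There is a specific reason for doubt. Fungal class A glutathione transferases can cleave this ester slowly on their own. Glutathione hastens the reaction in some and hides it in others, probably by competing for an overlapping site. For poplar this is only a suspicion, and other classes may truly need glutathione.

So run all eight with and without it, using 200 µM ester and a matching blank for each condition, and judge the conditions independently. If the suspicion holds, silent enzymes should rise above the glutathione-free blank, while a mock purification should not. Where that happens, try inhibition of the glutathione-free reaction as your measure of flavonoid binding.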